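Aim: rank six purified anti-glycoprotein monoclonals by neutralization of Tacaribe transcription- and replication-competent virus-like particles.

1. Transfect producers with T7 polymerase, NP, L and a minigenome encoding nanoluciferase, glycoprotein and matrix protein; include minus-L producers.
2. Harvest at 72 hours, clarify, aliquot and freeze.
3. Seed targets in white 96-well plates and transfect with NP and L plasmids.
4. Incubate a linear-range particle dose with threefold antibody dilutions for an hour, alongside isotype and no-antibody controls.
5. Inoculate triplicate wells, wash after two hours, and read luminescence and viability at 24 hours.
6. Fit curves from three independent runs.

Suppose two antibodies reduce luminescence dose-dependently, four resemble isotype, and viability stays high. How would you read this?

The light in these wells reports nanoluciferase, whether the targets made it or it arrived with the inoculum. Over 72 hours, producers can release a good deal of this bright, stable enzyme, and clarification will not remove it. Washing removes most, but the remainder would scale with dose even if nothing entered, so linearity does not exclude it. Minus-L producers do not measure it either, because they make little reporter in the first place.

Could carryover explain your two active antibodies? That is unlikely, since an anti-glycoprotein antibody should neither inhibit free enzyme nor help wash it away. Their curves indicate that at least part of the signal depends on glycoprotein. High viability argues against toxicity, and the isotype comparison argues against a general immunoglobulin effect. Secondary spread after antibody removal is possible, but should be limited at 24 hours and roughly track initial entry.

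Carryover matters more for the depth of the curves. If both fall to a few percent of the no-antibody signal, you have already shown that it is minor. If they level off well above that, complete neutralization over an enzyme background could look like partial neutralization. That would distort the concentrations giving 50 percent inhibition and could obscure weak activity among the other four.

I would be fairly confident that the two antibodies neutralize these particles, and would report the other four as having no detectable activity at the concentrations tested, without ranking them. If the active curves approach baseline, rank those two as planned. If they plateau high, first read parallel inoculated wells immediately after the wash to estimate carryover, and take that floor into account before comparing potency or claiming a resistant fraction.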